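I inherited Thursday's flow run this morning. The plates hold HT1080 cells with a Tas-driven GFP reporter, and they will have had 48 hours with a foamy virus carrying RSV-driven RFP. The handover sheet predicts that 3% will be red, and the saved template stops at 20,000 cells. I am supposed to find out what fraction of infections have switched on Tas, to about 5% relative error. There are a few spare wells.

My instinct says half will switch on, but what makes these cells red? RSV works without Tas, so I will also be counting silent and defective genomes. I should assume an active share, p, nearer 0.1.

The template would then give me just 60 double-positives. Relative error is sqrt((1 − p)/k), so I need k = 360 such events, meaning 360/(0.03 × 0.1) = 120,000 cells. My starting value has little evidence behind it. I will measure both fractions in a spare well first, then reset the stopping count.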